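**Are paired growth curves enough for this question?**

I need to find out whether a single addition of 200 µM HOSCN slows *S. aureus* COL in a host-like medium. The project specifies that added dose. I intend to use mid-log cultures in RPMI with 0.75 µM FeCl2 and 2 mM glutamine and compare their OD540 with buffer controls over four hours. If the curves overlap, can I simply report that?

Yes, your design answers your question. RPMI causes trouble when someone needs HOSCN to produce a temporary stall, for instance to collect RNA from paused cells. That person should use LB, where roughly 135–250 µM delays COL by an hour or two. You are asking what a fixed addition does under host-like conditions, so unchanged growth is a perfectly good answer. It is also the one to expect, as COL in your medium has no notable delay at doses up to 250 µM.

Prepare the oxidant fresh, filter off the lactoperoxidase, and establish the concentration with 2-nitro-5-thiobenzoate so that you can stand behind the stated dose. Divide three independent cultures between HOSCN and an equal volume of buffer, then compare delay and growth rate within each pair.

Keep the claim to growth, because overlapping curves establish neither resistance nor the absence of a transcriptional response. Go ahead in RPMI, and report overlap as no detectable slowing after a single addition of 200 µM under those conditions.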